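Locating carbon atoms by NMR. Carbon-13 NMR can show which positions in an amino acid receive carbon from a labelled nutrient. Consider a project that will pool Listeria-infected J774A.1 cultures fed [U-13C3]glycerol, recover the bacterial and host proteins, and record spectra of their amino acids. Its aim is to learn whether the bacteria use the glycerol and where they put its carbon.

The culture medium determines whether there is any enrichment to locate. It is natural to retain some glucose for the macrophages' sake, but at just 2.5 mM, amino acids from both host and bacterium remain unlabelled by glycerol. Pooling more flasks raises the amount of material without raising its enrichment. The resulting spectra invite the false conclusion that Listeria cannot use glycerol.

Growth and labelling should therefore take place in different media. Cells are grown for three days with glucose and transferred, just ahead of infection, to glucose-free RPMI with 20 mM [U-13C3]glycerol. They stay without glucose until harvest six hours later, when the two protein fractions are prepared separately. Experience with this recipe, though it includes no matched comparison, is that labelling is clear. When estimating the material needed for NMR, allow for roughly 10% 13C excess in bacterial alanine and much less in the host.

Deprivation may injure cells even within this window, and it may push metabolism towards glycerol. Check host viability in every batch, and present the spectra as evidence of glycerol use under glucose deprivation.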